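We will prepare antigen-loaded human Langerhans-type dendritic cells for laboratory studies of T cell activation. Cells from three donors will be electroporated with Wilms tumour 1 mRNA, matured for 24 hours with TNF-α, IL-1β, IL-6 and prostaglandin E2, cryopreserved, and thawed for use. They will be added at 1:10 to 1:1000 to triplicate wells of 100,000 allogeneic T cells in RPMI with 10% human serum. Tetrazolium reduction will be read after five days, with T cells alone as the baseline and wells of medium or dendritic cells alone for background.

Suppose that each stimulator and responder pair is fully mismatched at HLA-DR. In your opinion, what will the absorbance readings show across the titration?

Absorbance should be highest at 1:10, clearly above T cells alone, and decline with dilution to near baseline at 1:1000. All three donors should share this pattern, with different peak heights.

Mature dendritic cells are powerful stimulators, and a full HLA-DR mismatch recruits roughly a few percent of T cells, whose expansion increases tetrazolium reduction. Freezing after electroporation will cost some dendritic cells, but survivors normally retain their HLA and costimulatory molecules. Even losing half would only shift the curve twofold along a hundredfold titration, leaving an ample 5,000 stimulators in the top wells. The resulting curve measures allostimulatory capacity, which does not depend on recognition of Wilms tumour 1.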